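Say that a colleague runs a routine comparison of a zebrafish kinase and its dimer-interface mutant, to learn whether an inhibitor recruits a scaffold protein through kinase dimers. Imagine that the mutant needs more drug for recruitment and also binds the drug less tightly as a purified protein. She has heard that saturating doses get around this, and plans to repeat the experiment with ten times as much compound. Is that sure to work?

No. Saturation is the first thing to try, but it has not been shown to rescue this kind of comparison. She is right that the original curves cannot answer her question, because poorer binding and loss of dimers could each reduce recruitment.

Her plan needs more than a tenfold increase. She should confirm that the chosen doses saturate both proteins in cells, for example with a cellular target-engagement assay. Over those same doses, she should measure scaffold recruitment and kinase dimerization for both constructs, using a readout such as BRET between tagged kinase domains for the latter.

If both proteins are fully occupied and only the wild type forms drug-induced dimers, loss of recruitment in the mutant supports a need for dimerization, while retained recruitment supports independence. If the mutant still dimerizes, restored recruitment settles nothing.

Should saturation prove unreachable or dimers remain, she should move to another compound or interface mutant and check it the same way. If no pair passes, she should report the recruitment curves and leave the mechanism open.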